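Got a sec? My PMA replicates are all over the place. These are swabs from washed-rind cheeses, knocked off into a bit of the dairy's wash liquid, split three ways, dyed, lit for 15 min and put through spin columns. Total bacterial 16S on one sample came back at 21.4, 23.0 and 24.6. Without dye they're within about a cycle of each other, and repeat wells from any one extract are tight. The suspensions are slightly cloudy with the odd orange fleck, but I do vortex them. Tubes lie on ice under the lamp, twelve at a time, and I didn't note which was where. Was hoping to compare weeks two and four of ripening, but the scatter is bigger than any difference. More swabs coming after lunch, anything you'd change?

My best bet is uneven PMA treatment, since your undyed splits and repeat wells agree. Lamp position and shading by flecks are the first suspects. The wash liquid is probably also brine, and salt weakens PMA binding to DNA, which could magnify small differences.

For this afternoon:

1. Collect into PBS, vortex well and pass through a 40 µm strainer before splitting. Flecks carry cells, so strain every sample alike.
2. Pellet at 10,000 g for five minutes and resuspend in enough PBS to look almost clear. Rind bacteria generally tolerate this, but compare one sample in 3% NaCl in case salt-loving members suffer.
3. Add PMA from one working stock, typically to 25 to 50 µM, and allow ten minutes in the dark.
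4. Light four to six tubes at a time for 15 minutes, centred on foil over level ice. Mix every five minutes and note positions.
5. Include undyed and heat-killed controls.

To find the cause, dye one cleaned suspension, then split it between the lamp's centre and edges. Earlier Cqs at the edges implicate lighting, while agreement points to the old liquid or debris. If scatter persists everywhere, dilute fivefold and try two dye rounds.

Compare weeks two and four only under the same protocol, and use fresh swabs, because freezing damages membranes.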